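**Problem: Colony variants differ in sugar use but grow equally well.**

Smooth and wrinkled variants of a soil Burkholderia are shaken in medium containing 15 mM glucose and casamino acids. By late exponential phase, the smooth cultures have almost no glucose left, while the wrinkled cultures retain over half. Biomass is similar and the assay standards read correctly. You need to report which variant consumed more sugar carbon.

**Remedy:** Measure gluconate in the same supernatants, even if the genome lists no glucose dehydrogenase. Depending on the variant, a third to most of the glucose can linger as gluconate for later use, invisible to glucose assays. That range comes from one species and medium, so check yours.

Sample throughout growth, most closely around glucose depletion. Add glucose, gluconate and any 2-ketogluconate to get S in mM, taking S(0) from uninoculated medium. Compare variants by carbon consumed, 6 × [S(0) − S(t)] mmol/L. Glucose alone gives only an upper bound.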